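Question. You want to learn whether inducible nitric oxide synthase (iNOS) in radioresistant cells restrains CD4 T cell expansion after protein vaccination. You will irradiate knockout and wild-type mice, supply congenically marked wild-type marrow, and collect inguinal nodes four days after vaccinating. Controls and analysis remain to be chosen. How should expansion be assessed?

Model answer. Surviving host T cells are the familiar worry, but the congenic marker lets us exclude them from counts.

Less obviously, the design assumes that a broad manipulation has one narrow consequence. Where activities rely on the same support, disabling one can disable its neighbours. A domain swap intended to block cleavage of the fly receptor Robo3, for example, removes binding to a partner that boosts its surface level.

Here the collateral loss could be lymphocyte recruitment, which would depress counts and hide or invert any release from suppression.

In viral infection, limited evidence shows that irradiated iNOS-deficient hosts can fail to trap lymphocytes, unlike intact knockouts. Vaccination needs its own check. Include vaccinated and unvaccinated animals for both chimeras and both unirradiated genotypes. Compare node swelling through the group-by-vaccination interaction on log total counts, with confidence intervals, and repeat for bystanders. Only if swelling is comparable should specific counts be read as expansion.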